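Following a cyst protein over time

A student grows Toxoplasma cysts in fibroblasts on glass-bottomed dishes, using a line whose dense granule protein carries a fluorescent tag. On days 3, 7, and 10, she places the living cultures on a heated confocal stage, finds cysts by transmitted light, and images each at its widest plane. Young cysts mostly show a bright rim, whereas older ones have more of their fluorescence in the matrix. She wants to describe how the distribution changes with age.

Compare the ages directly, and report the inward shift of the tagged protein's signal. For each day, divide the number of cysts with a rim by the number imaged. Then outline each cyst, measure mean fluorescence in concentric one-pixel layers, subtract background, and scale the profile to its maximum. Keep acquisition settings constant and repeat with independent cultures.

A similar pattern would deserve suspicion in fixed cysts stained with detergent in every buffer. Sensitivity to detergent changes as cysts mature, and even 0.01% saponin can remove a membrane protein such as GRA5 from older rims, imitating movement. Such experiments need a 10-minute saponin pulse followed by detergent-free staining, alongside more strongly permeabilized coverslips to reveal young walls.

These cysts, however, were imaged alive. No detergent touched them, and no antibody had to reach its target, so parallel permeabilization treatments would answer nothing about these images. The ordinary limits of fluorescent fusions still apply: the result describes the tag's distribution, and snapshots alone cannot tell whether existing protein moved or new protein accumulated inside.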